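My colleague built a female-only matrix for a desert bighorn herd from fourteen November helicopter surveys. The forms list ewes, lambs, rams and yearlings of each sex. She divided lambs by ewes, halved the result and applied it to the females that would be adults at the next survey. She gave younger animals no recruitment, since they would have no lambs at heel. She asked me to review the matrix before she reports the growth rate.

The matrix probably understates growth, perhaps by a few percentage points a year. Whatever columns the form offers, crews often call yearlings of both sexes ewes, and the share differs between surveys. Her ratio is therefore spread over more animals than she multiplies it by.

She should recalculate it annually as R = lambs / (ewes + all yearlings), which those mistakes cannot shift. Female lambs then become 0.5 × R × (A + 2Y), using adult females A and yearling females Y at that survey. She is right that yearlings have no lambs, but they belong to the denominator, and the second Y represents the males.

With lamb, yearling and adult survivals SL, SY and SA, the top row becomes 0.5 × R × [2SL, SY, SA]. It uses next November's R, when surviving lambs are yearlings.

The bias in this herd is uncertain. She can gauge it by comparing yearling females with half the preceding lamb count times survival, under similar coverage. The revision assumes equal encounters with both yearling sexes and does not fix missed lambs.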